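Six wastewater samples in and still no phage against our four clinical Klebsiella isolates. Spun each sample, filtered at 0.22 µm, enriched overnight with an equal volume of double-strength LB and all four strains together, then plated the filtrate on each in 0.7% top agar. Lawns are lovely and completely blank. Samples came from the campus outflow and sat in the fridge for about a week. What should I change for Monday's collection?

Change the source first. Campus outflow may carry few phages for your capsule types, so ask for raw treatment plant influent, ideally a 24-hour composite, or hospital sewage.

- Process it that day. Spin and enrich 50 ml per strain, saving filtration until afterwards to reduce losses.
- Enrich each isolate separately, since one can outgrow or kill the others. Add 5 mM each of calcium chloride and magnesium sulfate.
- Use 0.4% top agar and spot tenfold dilutions. Read at five hours and overnight, because resistant growth can hide clearing.
- Include a lab E. coli enrichment. If that is blank too, suspect the sample or processing.

If only the Klebsiella stay blank, concentrate 500 ml of clarified sewage overnight at 4 °C with 10% PEG 8000 and 1 M NaCl, then enrich the pellet.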